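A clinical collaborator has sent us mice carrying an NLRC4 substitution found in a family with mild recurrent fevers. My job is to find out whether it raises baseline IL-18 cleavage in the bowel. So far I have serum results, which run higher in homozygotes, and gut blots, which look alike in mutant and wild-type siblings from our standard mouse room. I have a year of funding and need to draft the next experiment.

My first impulse is to blot more siblings, but each would bring the same problem. Their gut bacteria induce plenty of IL-18 whatever their genotype, and a modest contribution from the mutation can get lost in it. Stimulating the mice or their macrophages is no dependable remedy, as both genotypes may respond equally. The useful move is to take the microbes away. Wild types should then have very little IL-18, leaving any that the mutation sustains exposed.

The serum result gives me grounds to spend several months on this plan.

1. I will have heterozygous embryos transferred into germ-free foster mothers, then cross the resulting heterozygotes to get homozygous mutants and wild-type siblings.
2. These will remain in isolators until collection, monitored by culture and 16S PCR.
3. I will raise both genotypes in our specific-pathogen-free (SPF) room too, in case the variant needs microbial ligands. All four groups will match in age and sex, with numbers based on pilot variance.
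4. I will collect serum and snap-freeze flushed, weighed ileum and colon. I will keep the tissue whole, because epithelial preparations may yield no detectable cleaved form.
5. All samples will go through the immunoassay together, expressed per milligram of tissue. Each mouse gets its own blot lane to resolve precursor at 24 kDa and mature protein at 18 kDa.
6. I will fit genotype, housing and their interaction for each segment. The interaction is the mutant excess in germ-free mice minus that in SPF mice.

Masking is a likely explanation with little evidence across lines, so I need to see germ-free wild types drop well below SPF wild types. I also need a heavier 18 kDa band in mutants, since extra precursor alone could lift the immunoassay. That would establish more cleavage, without telling our collaborator that it causes the fevers.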